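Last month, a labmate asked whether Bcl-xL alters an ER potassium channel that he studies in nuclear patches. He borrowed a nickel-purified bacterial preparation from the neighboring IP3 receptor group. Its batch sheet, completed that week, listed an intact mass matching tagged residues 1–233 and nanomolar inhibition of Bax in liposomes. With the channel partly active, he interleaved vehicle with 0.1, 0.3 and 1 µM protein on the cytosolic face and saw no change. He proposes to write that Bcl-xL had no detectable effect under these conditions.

His wording is justified. A negative result with Bcl-xL becomes suspect when the C-terminal anchor has been deleted during cloning or clipped during expression, since the remainder can fold normally while doing little at a membrane. The batch sheet settles that question. The mass shows that this preparation has its whole tail, and the liposome test shows that it functions on membranes. He has no reason to remake it.

He should go on to the ordinary analysis. That means calculating one open probability per patch and treating separate nuclei as the replicates. For each dose, he should report the mean with protein minus the mean with vehicle, together with a 95% confidence interval and the number of recordings. Single-channel current amplitude can be handled in the same way.

The intervals will show how large an effect could have escaped notice. If they include a change that would matter biologically, he needs more patches. Otherwise, he can put the construct and batch details in his methods and submit the sentence as written.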